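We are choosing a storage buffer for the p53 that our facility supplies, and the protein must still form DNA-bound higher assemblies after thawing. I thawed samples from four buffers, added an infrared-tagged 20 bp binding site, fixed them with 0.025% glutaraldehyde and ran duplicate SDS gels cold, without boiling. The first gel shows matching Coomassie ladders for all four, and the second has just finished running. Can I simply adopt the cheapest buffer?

These ladders arise when glutaraldehyde links neighbouring p53 subunits, which can happen even if they no longer bind DNA. Where a duplex is bound, some stays with the fixed assembly through cold SDS electrophoresis, although the reagent hardly reacts with duplex DNA.

Put your second gel on the infrared scanner now, then stain it. Compare dye relative to protein at the double and triple tetramers. Shortlist the cheapest buffer that preserves strong DNA loading there, and confirm it against fresh protein with nonspecific competitor present. Treat the comparison as relative, because the retained fraction is unknown.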